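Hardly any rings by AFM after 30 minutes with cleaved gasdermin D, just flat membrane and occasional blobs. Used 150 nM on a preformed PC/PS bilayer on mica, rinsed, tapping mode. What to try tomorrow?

Change the lipids first. Gasdermin D binds much less efficiently to PS than to cardiolipin or phosphoinositides, so a mostly empty PC/PS bilayer at 150 nM most likely means too little protein bound. These are the causes I'd work through, in order.

1. The membrane recruits poorly. Make a bilayer with 10 to 20% cardiolipin and 20 to 30% PE in PC, or use E. coli polar extract. Rinse away the calcium used for fusion before adding protein, since it masks acidic headgroups. Confirm that you have a bilayer by finding a defect about 4 to 5 nm deep or a breakthrough in a force curve, because bare mica looks flat too.

2. Too little active protein reaches it. The freed N-terminal fragment aggregates without membrane, which could explain your blobs. Add 0.5 to 1 µM full-length protein with caspase directly on the bilayer, in 20 mM HEPES, pH 7.4, 150 mM NaCl and 1 to 2 mM DTT. Incubate for 60 to 90 minutes at 37 °C in a humid chamber, then rinse gently without exposing the surface to air.

3. The tip is disturbing or blurring the assemblies. Image in buffer with a fresh, sharp cantilever of about 0.1 N/m, a small amplitude and the gentlest setpoint that tracks. Rings are only about 20 to 30 nm across, so scan 500 nm at 512 pixels. Zoom in on those blobs, as any with that width and a consistent height of a few nanometres may be unresolved rings.

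The quickest discriminator is to run the old and new lipids side by side with the same protein, checking cleavage on a gel meanwhile. Count arcs and slits as successful assembly. If both surfaces stay empty, test leakage from cardiolipin liposomes. No leakage points to the protein, while good leakage points to the supported bilayer or imaging. In that case, form pores on liposomes first and deposit them on mica, or check them by negative-stain EM.

If coverage stays low, also count assemblies with and without DTT, confirming cleavage in both. Reductants at 1 mM can suppress stable membrane association at a few nanomolar gasdermin D, though this varies between labs and may not apply at your concentrations.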